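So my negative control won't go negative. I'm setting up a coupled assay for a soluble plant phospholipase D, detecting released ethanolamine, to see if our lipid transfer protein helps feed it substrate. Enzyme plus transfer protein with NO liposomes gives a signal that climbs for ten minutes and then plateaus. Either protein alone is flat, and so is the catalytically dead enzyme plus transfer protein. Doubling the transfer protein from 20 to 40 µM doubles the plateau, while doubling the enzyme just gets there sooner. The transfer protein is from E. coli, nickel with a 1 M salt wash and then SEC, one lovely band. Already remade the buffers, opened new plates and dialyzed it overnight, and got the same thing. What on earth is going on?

Your transfer protein is almost certainly bringing its own substrate. E. coli phospholipid is roughly three quarters phosphatidylethanolamine (PE), and lipid in a binding pocket survives salt, SEC and dialysis without showing on a gel. The PLD releases ethanolamine until that PE runs out, so transfer protein sets the plateau and enzyme sets the speed.

Convert the plateau using an ethanolamine standard curve. Around one per binding site or less fits pocket lipid, while much more suggests membrane fragments or mixed micelles. To confirm, do a Bligh and Dyer extraction on 10 to 20 nmol of protein and run silica TLC in 65:25:4 chloroform, methanol and water beside a PE standard, staining with ninhydrin. LC-MS also works.

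To strip it, rebind the protein to nickel, wash with 20 to 30 column volumes containing 1% CHAPS or octyl glucoside, then wash thoroughly without detergent and repeat SEC. Check that it still transfers lipid, since empty proteins can be unstable. If it suffers, exchange the PE out against excess PC liposomes and separate them by flotation, as choline should be silent in an ethanolamine-specific assay. Failing that, let the background plateau, then start with liposomes.

Keep these traces, though. They hint that your PLD can reach protein-bound PE, although spontaneous release could also explain that.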